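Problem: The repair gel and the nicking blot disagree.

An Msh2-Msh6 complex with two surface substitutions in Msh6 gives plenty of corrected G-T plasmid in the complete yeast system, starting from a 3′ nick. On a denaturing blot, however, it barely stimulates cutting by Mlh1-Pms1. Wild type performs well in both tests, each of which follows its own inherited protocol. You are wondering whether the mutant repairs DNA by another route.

Check the salt in the two protocols before pursuing a new pathway. A shift from 140 to 100 mM KCl can be enough to make a severely impaired activator look healthy. Its repair can still depend fully on Mlh1-Pms1, so a catalytically dead control will not settle the matter.

1. Work out the real KCl level at each stage as Σ(stock concentration × volume added)/reaction volume. Remember the buffers in which the proteins are stored.

2. Bring both assays to 100 mM in one set of tubes and to 140 mM in another, always with wild type alongside. Should wild type suffer, step down to the highest level it tolerates.

3. Express the mutant's background-corrected signal as a fraction of wild type's, using at least three independent runs per condition.

4. Look for reversal in both directions. Salt explains the conflict if raising it impairs the mutant's repair and lowering it rescues the mutant's nicking.

Support for this behavior is limited to one mutant, so let the reversal test decide your case. Quote the salt concentration with every activity.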